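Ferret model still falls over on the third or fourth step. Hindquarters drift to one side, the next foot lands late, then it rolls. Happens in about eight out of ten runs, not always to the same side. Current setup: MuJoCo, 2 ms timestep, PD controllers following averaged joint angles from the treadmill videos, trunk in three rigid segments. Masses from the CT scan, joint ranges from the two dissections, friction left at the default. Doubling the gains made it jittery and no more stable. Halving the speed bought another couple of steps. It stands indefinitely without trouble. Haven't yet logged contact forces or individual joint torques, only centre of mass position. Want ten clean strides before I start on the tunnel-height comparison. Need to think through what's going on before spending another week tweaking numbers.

My best bet is that nothing corrects sideways balance. I'm replaying averaged angles, so small errors grow each step, which fits falling either way and higher gains not helping. I'll add foot placement feedback, shifting each foot towards the drift, starting at about 0.1 s times lateral hip velocity, and let touchdown trigger stance.

Before tuning, I'll log contacts, foot slip, torques and pelvic roll, then run with a weak lateral spring and damper on the pelvis. Ten clean strides would point to balance. If stance feet slide first, I'll try elliptic friction cones and impratio 10. If torques saturate, I'll revisit actuator limits. If feet still land late, averaging may have blurred the timing, so I'll substitute one good stride. If joint stops clip the filmed angles, I'll widen them, since two dissections may underestimate the living range.

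Failing that, I can keep identical lateral support across tunnel heights and report its forces.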